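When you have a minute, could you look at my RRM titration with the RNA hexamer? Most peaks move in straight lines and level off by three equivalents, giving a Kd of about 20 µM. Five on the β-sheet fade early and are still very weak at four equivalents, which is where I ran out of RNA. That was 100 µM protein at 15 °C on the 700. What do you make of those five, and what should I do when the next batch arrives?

Those five probably have the largest shift changes and are in intermediate exchange, as you'd expect on the RNA-binding face. Four equivalents gives only about 94% saturation, and the remaining free protein can keep them broad. Alternatively, the complex itself may be exchanging, perhaps because the hexamer shifts register.

- With the new RNA, desalted and pH-matched, go to 10 and 20 equivalents (about 98% and 99% bound). Steady recovery points to incomplete saturation. A 3 mm tube saves material.
- If they stay equally weak, suspect motion in the complex, and try CPMG or an RNA with only one possible register.
- Meanwhile, run your existing sample at 25 and 35 °C, since faster exchange may bring them back.

Your Kd from the well-behaved peaks should stand either way.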